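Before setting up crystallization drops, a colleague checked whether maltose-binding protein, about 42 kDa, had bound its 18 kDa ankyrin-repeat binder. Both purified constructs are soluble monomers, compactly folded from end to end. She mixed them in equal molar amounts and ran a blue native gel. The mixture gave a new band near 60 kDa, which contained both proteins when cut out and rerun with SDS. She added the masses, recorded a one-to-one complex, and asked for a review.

Her assignment is reasonable, and she should go ahead.

Adding masses becomes unreliable when a component is disordered. Such a protein can hold a complex far above its expected position, or form oligomers of its own that land in the band without any partner. Membrane proteins can also mislead, because detergent and lipid change their migration. In those cases, I would ask for purified components and reconstituted complexes as standards, run under the sample's conditions.

Here, both constructs are compact, soluble monomers. Neither has a disordered stretch to slow the complex or build a ladder, and neither carries a detergent belt. The ordinary calculation therefore applies: 42 + 18 = 60 kDa. The band appears on mixing, contains both proteins and fits one copy of each. A separate search for oligomers would add little.

She should record the band as consistent with a one-to-one complex and set up her drops. Agreement between markers and true masses is mixed across labs, so she should treat the size as approximate and check it against her input lanes.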